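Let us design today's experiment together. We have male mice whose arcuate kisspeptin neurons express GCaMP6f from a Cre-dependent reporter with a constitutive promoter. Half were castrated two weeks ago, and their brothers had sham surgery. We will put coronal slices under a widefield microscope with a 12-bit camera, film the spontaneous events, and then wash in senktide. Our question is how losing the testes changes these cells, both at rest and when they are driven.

Try out your illumination on both castrated and sham slices, with the strongest senktide challenge you will use, before you collect any real data. Expect the castrated tissue to glow several times more brightly at rest and to respond harder as well. Our camera stops counting at 4,095. With the lamp set for a sham slice, a castrated cell can hit that ceiling, and no analysis will restore its peak. With the lamp set for castrated tissue, sham events may vanish in noise.

You may object that the promoter is constitutive. But GCaMP also reports calcium between events, and the extra glow can appear with seemingly equal protein and no increase in event rate.

After the pilot, deal with our question about rest. Image every slice at one identical, nonsaturating setting, choose frames without events, and subtract the background. Analyze cells as nested within slices and animals.

Next come the movies. If one light level cannot serve both groups, lock the gain and exposure, and vary only the illumination until the resting histograms line up. To start, keep the 90th percentile below about 30% of the range, around 1,200 counts. Shams may take nearly full power.

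You have now hidden a biological difference, so log every setting and measure the light delivered. Subtracting camera offset from fluorescence and dividing by the product of power and exposure approximately recovers it.

For events, subtract resting fluorescence, F0, from the trace and divide by F0. Scale each cell's detection threshold to its noise, and be wary of amplitudes, since a larger denominator shrinks the same rise. Then verify unsaturated peaks, matched baselines and comparable bleaching.

Finally, be modest in your claims. This effect has been described in just one reporter line, and its direction is firmer than its size. An explanation based on expression needs a protein measurement, and one based on resting calcium needs calibrated ratiometric or lifetime imaging.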